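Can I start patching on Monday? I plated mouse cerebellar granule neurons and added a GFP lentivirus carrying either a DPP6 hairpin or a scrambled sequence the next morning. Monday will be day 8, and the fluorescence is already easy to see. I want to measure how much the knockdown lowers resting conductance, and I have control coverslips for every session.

Wait until days 14–18 after plating. At day 8 these neurons are still changing electrically, and the knockdown changes conductance much more once they settle, at about two weeks. Same-day controls correct for drift but cannot recover an effect that has yet to develop. First confirm that controls fire repetitively without sodium channel blockers, and that resting potential and input resistance have stopped trending. Then interleave the groups and measure G = ΔI/ΔV near rest. This timing rests on one laboratory's observation, so pilot both groups around days 10, 14 and 18 if your protocol is untested.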